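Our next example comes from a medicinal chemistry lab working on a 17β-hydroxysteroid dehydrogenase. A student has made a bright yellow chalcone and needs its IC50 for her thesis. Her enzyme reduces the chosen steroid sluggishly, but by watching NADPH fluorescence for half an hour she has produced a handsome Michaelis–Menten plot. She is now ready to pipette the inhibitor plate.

What should she collect from that plate? She should collect the reduced steroid. Her handsome plot was made without a compound that soaks up the light. Add one, slow the enzyme further, and wells without enzyme may darken faster than wells with it. Subtract, and the reaction seems to run backwards.

Some of you will suggest an NADPH standard curve at every chalcone concentration. Try dividing a negative slope by a positive calibration factor. You still have a negative rate.

Instead, she starts with substrate slightly under Km and gives every well the same time, short enough for linear product formation. She adds cold acetonitrile and an internal standard, extracts, derivatises and runs GC-MS against authentic product. Enzyme-free wells should show no peak, so even slight turnover stands out. She fits percent of solvent control to 100/[1 + ([I]/IC50)^h], letting the slope factor h vary.

We have little evidence on how widely fluorescence fails this way. She can find out for her chalcone by reading the plate before stopping it.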